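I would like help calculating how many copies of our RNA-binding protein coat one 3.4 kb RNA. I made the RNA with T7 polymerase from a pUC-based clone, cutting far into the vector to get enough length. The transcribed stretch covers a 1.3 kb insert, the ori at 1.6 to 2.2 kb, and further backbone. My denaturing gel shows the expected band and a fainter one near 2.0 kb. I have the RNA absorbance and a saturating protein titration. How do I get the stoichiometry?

Fix the RNA first, because your calculation assumes one length. A pUC origin can stop about half of T7 polymerases, and your short band maps inside it. Staining follows mass, so that faint band could hold half your molecules. Divide each band's intensity by its length, giving S (short) and F (full); the short fraction is S/(S + F). Recutting will not help. Add at least 1.8 kb of insert, end the template at 3.4 kb, before the origin, and confirm one band on a denaturing gel. Then repeat the titration and divide moles of bound protein by moles of RNA.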